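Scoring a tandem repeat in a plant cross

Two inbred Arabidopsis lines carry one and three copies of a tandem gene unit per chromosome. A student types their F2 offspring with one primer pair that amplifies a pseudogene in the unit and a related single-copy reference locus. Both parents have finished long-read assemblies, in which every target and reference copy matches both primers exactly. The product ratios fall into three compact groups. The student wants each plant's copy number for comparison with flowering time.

Calibrate the ratios against plants of known copy number and take the resulting integers as the genotypes. In this cross, that ordinary reading is sound.

It is less secure in unsequenced individuals from a variable population. There, a variant in a primer site can prevent one copy from amplifying, and pseudogenes are particularly likely to harbour such variants. The affected sample falls cleanly into the cluster below its true one, however often it is repeated, so the call needs support from independent markers. Here, every copy descends from one of two inbred parents whose primer sites are all known to match. A new mutation in those few bases within two generations is too unlikely to affect the design.

The procedure is as follows.

1. Include both parents and an F1 plant in each run. They provide standards of two, six and four copies per diploid genome.

2. Amplify each sample in duplicate, keeping DNA input similar and the cycle number low enough to avoid the plateau.

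3. Separate the products and divide the target peak area by the reference peak area. Discard traces with weak or saturated peaks.

4. Fit a line relating the standards' known copy numbers to their ratios, and use it to convert each offspring's ratio into an estimate.

5. Average duplicates that agree and assign the nearest integer. Repeat any sample whose duplicates disagree or whose estimate is ambiguous.

6. Check the segregation. Plants with two, four and six copies should occur in proportions of roughly 1:2:1.

7. Report the integers as copy numbers, describe the calibration, and compare flowering time among the three classes.

The methods section should mention that the primer sites were checked in the parental assemblies. There is no reason to clone products, add assays elsewhere in the repeat, or describe the counts as minimum values.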